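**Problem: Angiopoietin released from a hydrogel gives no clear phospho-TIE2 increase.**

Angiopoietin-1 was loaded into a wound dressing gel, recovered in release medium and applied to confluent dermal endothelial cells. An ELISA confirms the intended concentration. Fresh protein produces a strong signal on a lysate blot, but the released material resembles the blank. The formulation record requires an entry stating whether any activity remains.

**Possible cause:** Weakened ligand may still activate small patches of TIE2 where cells meet. Whole-cell extraction buries this signal, however well the fresh protein performs.

**Remedy:** Expose confluent coverslips to released, fresh and blank samples for one hour. Co-stain total TIE2 and phospho-Tyr992. Trace several hundred contacts per sample on the total channel, subtract background, and divide phospho by total within each. Record residual activity if this ratio reliably exceeds the blank across three or more independent runs. Evidence for this readout comes from other settings, so check specificity with soluble TIE2.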